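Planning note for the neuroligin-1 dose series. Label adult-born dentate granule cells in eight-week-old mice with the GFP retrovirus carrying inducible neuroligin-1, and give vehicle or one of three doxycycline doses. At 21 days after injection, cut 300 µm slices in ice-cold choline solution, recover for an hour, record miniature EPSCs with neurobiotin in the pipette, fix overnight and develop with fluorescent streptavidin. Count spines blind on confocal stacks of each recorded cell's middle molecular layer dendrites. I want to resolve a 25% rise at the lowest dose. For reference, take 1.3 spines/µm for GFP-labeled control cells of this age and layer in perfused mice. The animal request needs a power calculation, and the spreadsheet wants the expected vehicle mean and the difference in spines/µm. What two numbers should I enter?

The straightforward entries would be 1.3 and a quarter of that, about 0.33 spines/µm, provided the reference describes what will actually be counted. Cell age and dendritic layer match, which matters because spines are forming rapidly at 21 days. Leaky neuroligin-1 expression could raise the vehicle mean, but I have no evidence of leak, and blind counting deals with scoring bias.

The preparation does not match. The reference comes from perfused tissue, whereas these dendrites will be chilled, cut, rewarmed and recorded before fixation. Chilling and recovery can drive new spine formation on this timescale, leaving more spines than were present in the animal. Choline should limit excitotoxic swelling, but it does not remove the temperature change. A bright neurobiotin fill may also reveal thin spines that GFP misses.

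Yet a fill can reveal only the spines still present at fixation, so I need to know whether newly formed ones survive this handling. Every cell counted will have been both sliced and held on a pipette, and no cell behind the reference value went through either. Better detection and new growth could raise the count, while retraction could lower it. I have no way to calculate the balance.

What happens is an empirical matter, and it has been measured in these cells. After patching, filling and fixation, three-week-old control granule cells carry around three spines per 4 µm, well below the perfused value despite bright labeling. The responsible step has not been isolated. The relative effect of neuroligin-1 stays about the same, so I should apply the 25% to this lower density, and 0.25 times 0.75 is about 0.19.

I would enter 0.75 spines/µm for the vehicle mean and 0.19 spines/µm for the difference. The evidence is narrow, and I trust the downward direction more than the exact size. I would count filled cells from the first few vehicle mice and, if their mean differs appreciably, rerun the calculation with that mean and a quarter of it.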